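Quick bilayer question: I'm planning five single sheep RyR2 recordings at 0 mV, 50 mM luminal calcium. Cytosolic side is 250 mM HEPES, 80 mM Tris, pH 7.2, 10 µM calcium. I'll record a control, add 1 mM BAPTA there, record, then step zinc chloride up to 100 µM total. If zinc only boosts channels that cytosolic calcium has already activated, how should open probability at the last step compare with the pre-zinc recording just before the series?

Following the calcium first, 1 mM BAPTA captures nearly all of your 10 µM. With a dissociation constant of roughly 200 nM, about 2 nM stays free, so the channels should fall almost silent.

Zinc binds BAPTA more tightly and could displace calcium, but 100 µM occupies only a tenth of the chelator. Spare BAPTA falls from about 990 to 890 µM, raising free calcium by roughly 11%. Activation would need something like a hundredfold rise, so displacement won't matter.

Calcium also comes through the pore from the 50 mM luminal side. It barely changes the bath concentration, but it can reach nearby activation sites before BAPTA catches it. Zinc might therefore lengthen an occasional opening. However, that flux needs an open channel, and the local calcium disappears almost immediately on closure, so sustained activation from a nearly silent baseline is unlikely.

The zinc itself ends up almost entirely on BAPTA. Your last step leaves roughly a nanomolar or less free, depending on the binding constant used.

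If zinc only boosts calcium-activated channels, open probability at the last step should be about the same as in the BAPTA-only recording, near zero and well below your initial control. A large, sustained rise would argue against that model. A flat result would not exclude direct activation at higher free zinc, so report the calculated free concentration alongside the total, and restore calcium at the end to confirm that the channel still opens.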